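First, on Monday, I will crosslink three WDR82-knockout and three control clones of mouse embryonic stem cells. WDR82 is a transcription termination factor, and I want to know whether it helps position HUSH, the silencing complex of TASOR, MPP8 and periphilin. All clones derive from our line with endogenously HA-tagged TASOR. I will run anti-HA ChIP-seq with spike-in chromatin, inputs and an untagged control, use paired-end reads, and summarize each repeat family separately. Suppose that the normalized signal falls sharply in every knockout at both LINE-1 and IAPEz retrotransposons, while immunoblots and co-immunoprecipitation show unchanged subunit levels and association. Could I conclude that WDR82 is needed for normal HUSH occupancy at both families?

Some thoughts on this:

A fall in normalized reads means that less repeat DNA came down with HA-tagged TASOR, so we first need to ask whether recovery or counting could explain it. The spike-in guards against a global change being scaled away, the untagged line defines background, and inputs account for differences in copy number and chromatin release. A sharp fall in all three knockouts against three controls would be hard to blame on one odd clone.

Young LINE-1 and IAPEz copies are difficult to map uniquely, even with paired ends. However, a read that could belong to several copies generally still belongs to one family, and families are what we are comparing. All the clones also share a parental genome, so that ambiguity should affect both groups similarly.

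The larger step is from TASOR to HUSH. MPP8 has a chromodomain that binds methylated H3K9, and IAPEz is rich in that mark, so some MPP8 could stay there after TASOR leaves. Would that undo the conclusion? TASOR is the scaffold joining MPP8 and periphilin, so whatever remained without it would not be intact HUSH. Unchanged levels and association also argue against the complex simply being degraded or falling apart. A hidden epitope is conceivable, but we have the same tag in the same assembled complex, with nothing pointing to masking.

Losing WDR82 can alter termination and transcription widely, and HUSH engages nascent RNA, so the effect might well run through changed transcription. That would matter if we claimed that WDR82 physically recruits HUSH. Saying that it is needed for normal occupancy allows an indirect route, and makes no claim that every copy or every free subunit behaves alike.

Yes, with those results we could conclude with good confidence that WDR82 is needed for normal HUSH occupancy at both LINE-1 and IAPEz families in these cells. The tagged subunit is the right one to follow and the controls fit the claim, so Monday's crosslinking can go ahead as planned.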